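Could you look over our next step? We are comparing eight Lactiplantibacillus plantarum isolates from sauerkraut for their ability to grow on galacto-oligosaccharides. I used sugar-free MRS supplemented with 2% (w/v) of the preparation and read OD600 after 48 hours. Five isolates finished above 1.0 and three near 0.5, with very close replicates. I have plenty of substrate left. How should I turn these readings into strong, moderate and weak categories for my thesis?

Find out how yield depends on concentration before you assign categories. Final biomass can peak and then drop as oligosaccharide increases, so a reading at 2% may miss nearly half of a strain's best yield. Close replicates cannot reveal this, because they all share the same dose.

1. Grow the three low isolates, a high one and a known utilizer at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%. Keep inoculum and medium strength fixed, and include lactose and no-sugar controls.
2. Follow biological triplicates for about 72 hours, since growth can resume after a first plateau.
3. Plot blank-corrected final OD against concentration, and confirm each peak in a separate run.
4. Calculate each shortfall as 1 − (OD at 2% / peak OD).
5. Rescreen all eight near the peak and at one other concentration, as their optima may differ. Report the concentrations, peaks and any category changes.

Evidence for this decline is narrow and comes from bifidobacterial growth on 2′-fucosyllactose. Your curves may simply level off, in which case your 2% comparison stands.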